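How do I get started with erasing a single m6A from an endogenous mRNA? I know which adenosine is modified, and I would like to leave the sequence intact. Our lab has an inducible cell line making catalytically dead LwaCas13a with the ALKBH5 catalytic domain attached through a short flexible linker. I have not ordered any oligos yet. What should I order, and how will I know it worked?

**Best answer:** Order spacers that pair across the modified adenosine itself. ALKBH5's liking for single-stranded RNA suggests binding next door, and some other Cas13 editors do act at a distance. This one appears to need overlap, and a gap of just a few bases can leave the mark untouched.

Number your adenosine 0. Pick two or three unique 28-nt stretches that include it, starting with −14 to +13, and reverse-complement them. The ideal position within the spacer is unknown and the overlap rule has had little testing, so include one flanking guide as a probable negative.

Induce for about 24 hours, then run SELECT, an elongation and ligation qPCR assay. Compute 2^(−ΔΔCt), normalising to an unmethylated position on that mRNA and to uninduced cells. A value above 1 indicates less methylation. Keep the strongest guide, and expect incomplete removal. MeRIP can understate the change because it pools nearby sites.

For controls, use a non-targeting guide and your chosen guide with the inactive H204A fusion, which reveals the effects of binding alone.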